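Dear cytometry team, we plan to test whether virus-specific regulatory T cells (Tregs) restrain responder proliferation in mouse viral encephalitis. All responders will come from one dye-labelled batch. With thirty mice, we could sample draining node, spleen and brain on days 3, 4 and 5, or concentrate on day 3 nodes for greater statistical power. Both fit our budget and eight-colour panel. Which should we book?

Dear colleague, unequal labelling between groups is what people usually ask about, and your shared batch takes care of it. What separates the options is that the second equates how much is present with how much was produced. That works only when losses are alike. Microbiologists meet this with some flavin-based reporters, whose glow can dwindle despite constant promoter activity, in part because the cells destroy the protein.

Your losses are through emigration. Divided responders move out of control nodes, making those mice look less responsive than they are. Tregs appear to keep such cells in the node, even while limiting their division. Day 3 nodes can therefore show higher counts and greater dye dilution with Tregs, and a large experiment could convince you that they enhance the response.

Please book the three days, with five mice per group each day. Add counting beads to every node, spleen and brain sample, gate out transferred Tregs, and include Annexin V and a viability stain. We will then compare absolute counts and dye profiles across sites and days. Divided cells piling up in the node while scarce elsewhere would point to retention. We would report reduced proliferation on finding less dilution and lower counts across sites without increased death.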